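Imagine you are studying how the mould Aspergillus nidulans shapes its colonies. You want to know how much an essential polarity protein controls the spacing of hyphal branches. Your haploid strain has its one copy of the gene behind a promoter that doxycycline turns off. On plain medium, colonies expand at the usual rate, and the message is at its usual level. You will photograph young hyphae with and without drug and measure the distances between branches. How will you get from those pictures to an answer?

You begin by putting the wild-type parent under the same microscope. Think about what your two sets of pictures can tell you. Both show engineered cells. If the engineering has already changed branch spacing, you will see only the further change caused by the drug, and you will give the protein too little credit. Nothing in that comparison will warn you.

You may object that growth and message are normal. So they are in Candida albicans with its one remaining ARF2 allele under Tet-off control. Yet those cells, with no drug at all, are more than double the normal size and make true hyphae far less often. The warning comes from that single gene in a diploid, and whether it carries over to a haploid mould is an open question. Here is how you answer it for your strain.

First, build an add-back. Integrate the gene, with its own promoter and terminator, into the conditional strain. Second, find a drug dose that brings the message down while leaving growth mostly intact, and measure both, because a dose from another fungus may not suit yours. Third, grow the parent, the conditional strain and the add-back together, each with and without drug, and measure branch spacing in all six conditions. Fourth, challenge the untreated strains with heat or a cell wall stress such as Congo red. That may uncover a weakness that plain medium hides, but only branch measurements tell you about branching.

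Now look at the drug-free pictures first. Does the conditional strain closely match the parent? Then it is a fair control for spacing. Does it differ, with no rescue by the add-back? Then check your strain and constructs before blaming the gene. Does it differ, with the add-back restoring normal spacing? Then that defect is part of the protein's role, and you report both the untreated and the repressed spacing against wild type.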